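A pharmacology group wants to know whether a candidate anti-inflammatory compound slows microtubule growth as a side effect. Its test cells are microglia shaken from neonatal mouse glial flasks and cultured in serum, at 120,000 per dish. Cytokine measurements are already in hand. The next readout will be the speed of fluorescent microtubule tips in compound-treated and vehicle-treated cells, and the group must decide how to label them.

Most people would begin with mRNA, or with a microglia-evolved capsid and a wait of five to seven days. Working back from the signal shows why something simpler can serve.

A comet appears when reporter molecules gather at a growing microtubule end. Binding sites there are limited, so surplus reporter raises the background. The measurement therefore calls for a little protein in each cell.

The time needed to make that amount depends on how well the capsid suits the cells in their particular setting. Serum-cultured neonatal mouse microglia are permissive to the commercially standard AAV-DJ, and even single-stranded genomes express in one to two days. It follows that the group can order single-stranded AAV-DJ encoding a CBh-driven plus-tip peptide fused to eGFP, and expect low, even labeling on the second day.

That sets the schedule. Plate on glass coated with collagen IV, in DMEM plus 10% FBS and 10 ng/mL CSF-1. Transduce the next day and image two days after that, timing the compound around the session and staying within four days of plating.

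For N cells and titer T, the virus volume is V = N × (5 × 10^4)/T. With 120,000 cells and 10^12 genomes/mL, V is 6 µL.

The dose itself cannot be derived. It comes from one laboratory, and others have had mixed results. For each lot, count fluorescent cells at one third, one and three times that amount, then take the lowest giving distinct tracks in five-minute recordings.

Finally, a drug effect is interpretable only if labeling leaves cells quiet and responsive. By qPCR, Nos2, Ptgs2 and Il1b should match untreated levels with virus alone and rise with LPS, though subtler changes could escape notice. In labeled cells, 5 µg/mL LPS should shift growth outward within about an hour, with track counts highest around hour four.

This reasoning does not establish permissiveness in vivo, in slices, or in adult, human or serum-free cultures. There, or after a failed pilot, consider mRNA or specialized capsids.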